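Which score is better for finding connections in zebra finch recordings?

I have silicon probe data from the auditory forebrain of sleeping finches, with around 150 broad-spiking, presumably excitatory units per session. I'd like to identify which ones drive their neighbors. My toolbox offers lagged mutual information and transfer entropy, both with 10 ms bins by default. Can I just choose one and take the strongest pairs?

Both need the same extra step, because neither distinguishes "B fires after A" from "B stays quiet after A." Conditioning on B's past doesn't fix that. Even with exclusively excitatory units, many of your strongest pairs could be anticorrelated, and those mostly lack a synapse.

Make a two-by-two table of A spiking or not against B spiking or not in the following bin. Give your score the sign of (both × neither) − (A only × B only). Plot the original scores against lagged correlation, report what proportion of the leaders are negative, and rank just the positive pairs. When negatives are common, this tends to matter more than subtracting background coordination. When they're rare, little changes.

Be careful with the default lag, though, as a real synapse can come out negative if its delay is missed. Given precise spikes and mixed delays, start by sweeping lags in roughly 1 ms bins and use the sign at each correlogram's peak.

The filtering evidence comes from model networks, and adding the sweep is untested. Try both on finch-like simulated spikes with known connections before trusting your candidates.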